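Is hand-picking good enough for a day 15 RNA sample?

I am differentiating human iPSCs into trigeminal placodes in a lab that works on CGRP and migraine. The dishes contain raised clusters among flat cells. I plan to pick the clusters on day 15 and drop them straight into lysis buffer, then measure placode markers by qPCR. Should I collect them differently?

Picking is fine here. It causes trouble when placodes are grown on into neurons meant to release CGRP, because the surrounding flat cells appear to sustain that peptidergic fate. For that purpose you would dissociate the whole culture with Accutase and seed 200,000 cells/cm² on Matrigel in medium containing forskolin.

Your clusters go straight into lysis buffer, so they have no time to change fate in isolation. Including the flat cells would only dilute the placode RNA you want. Pick cleanly, lyse promptly and run your qPCR as planned.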